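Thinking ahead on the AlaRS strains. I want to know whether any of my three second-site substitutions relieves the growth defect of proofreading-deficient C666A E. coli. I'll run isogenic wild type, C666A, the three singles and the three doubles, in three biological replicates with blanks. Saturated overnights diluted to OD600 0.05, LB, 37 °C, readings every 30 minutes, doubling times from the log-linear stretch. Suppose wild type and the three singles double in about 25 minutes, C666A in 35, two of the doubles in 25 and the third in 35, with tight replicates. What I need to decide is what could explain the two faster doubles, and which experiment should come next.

The singles grow like wild type, so the two rescues look like specific suppression of C666A. Fresh suppressors arising in the overnights would be unlikely to give tight replicates while leaving C666A consistently slow. The third substitution gives no rescue under these conditions.

The two effective changes could restore editing, or reduce production of mischarged tRNA, for example by rejecting serine or glycine better during activation. Doubling times cannot separate these explanations.

Next, purify wild-type, C666A and double-mutant enzymes, and measure Ser-tRNA(Ala) deacylation alongside activation kinetics for alanine, serine and glycine. Recovered deacylation would mean restored proofreading, while poor deacylation with greater alanine selectivity would mean fewer errors are being made.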